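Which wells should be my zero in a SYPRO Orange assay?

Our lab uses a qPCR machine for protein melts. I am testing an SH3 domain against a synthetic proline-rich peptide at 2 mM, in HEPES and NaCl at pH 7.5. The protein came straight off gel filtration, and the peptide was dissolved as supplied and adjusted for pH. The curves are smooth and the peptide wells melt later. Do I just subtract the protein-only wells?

Best answer: That subtraction could include stabilisation by trace metal on either side. A domain with no recognised metal site can carry zinc through a column, raising your zero. The peptide can also bring its own, since 0.1 mol% contamination at 2 mM means 2 µM metal, comparable to typical protein concentrations in this assay.

Run a plate comparing your present materials with Chelex-treated ones. Rinse the resin in assay buffer until its pH is steady, then rock aliquots of domain, peptide and buffer separately with 50 mg/mL for an hour. Spin out the beads, transfer to metal-free tubes, and check pH and concentrations before adding dye. Give both sets matched triplicate wells with and without peptide.

Your zero is the treated protein alone. Subtract its Tm from that of treated protein plus treated peptide, and state the treatment.

There is too little evidence to predict whether your zero will move. If it falls beyond well-to-well scatter, look for a similar fall with 1 mM EDTA, no further fall after more resin, and recovery with equimolar zinc. If neither chelator moves it, exchangeable metal probably doesn't matter.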